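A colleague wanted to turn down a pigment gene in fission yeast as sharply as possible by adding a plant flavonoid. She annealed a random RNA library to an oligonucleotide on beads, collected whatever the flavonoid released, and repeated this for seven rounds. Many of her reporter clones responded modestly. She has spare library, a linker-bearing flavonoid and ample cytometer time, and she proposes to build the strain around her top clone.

Her Capture-SELEX finds switches efficiently, but it washes away aptamers that fold their docking sequence into their own structure, possibly including the strongest regulator. Before committing, she should run about ten separate rounds of column SELEX on flavonoid-coupled resin, starting from the original library. She should screen rounds six, eight and ten clone by clone, dividing normalised expression without ligand by expression with it. Late pools deserve hundreds of clones even if they look inactive, since one outlier is enough. Evidence that columns win is thin, so she should retest both methods' best clones together.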